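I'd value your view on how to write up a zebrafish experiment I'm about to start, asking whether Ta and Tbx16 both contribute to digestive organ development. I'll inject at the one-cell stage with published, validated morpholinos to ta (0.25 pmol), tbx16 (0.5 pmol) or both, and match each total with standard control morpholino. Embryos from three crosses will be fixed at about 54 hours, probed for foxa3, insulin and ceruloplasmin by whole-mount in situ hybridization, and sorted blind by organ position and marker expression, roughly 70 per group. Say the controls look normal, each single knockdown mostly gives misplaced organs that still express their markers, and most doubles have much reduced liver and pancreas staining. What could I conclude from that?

My first thought is whether the doubles could simply be poisoned. The standard control matches the morpholino load but cannot reveal sequence-specific effects such as p53 activation. Still, 0.75 pmol is roughly 6 ng, a moderate total, and both reagents are validated. Toxicity would have to erase staining in most doubles while largely sparing it in either single. That seems unlikely, particularly if the heads are free of necrosis and the bodies show the expected mutant phenotypes.

I also wonder how direct the effect would be. Ta and Tbx16 overlap in building trunk and tail mesoderm, so I'd expect the doubles to lack much of the tissue that positions and signals to the endoderm. That could well explain the result, but it would still be a real contribution of both genes.

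So I'd conclude that each gene is needed for normal organ positioning, and that together they have partly overlapping roles in liver and pancreas development, as judged by these markers at 54 hours. I'd describe the doubles' overall morphology and say that the requirement may be indirect, through mesoderm. I'd leave open whether the reduced staining reflects impaired specification, growth or survival.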